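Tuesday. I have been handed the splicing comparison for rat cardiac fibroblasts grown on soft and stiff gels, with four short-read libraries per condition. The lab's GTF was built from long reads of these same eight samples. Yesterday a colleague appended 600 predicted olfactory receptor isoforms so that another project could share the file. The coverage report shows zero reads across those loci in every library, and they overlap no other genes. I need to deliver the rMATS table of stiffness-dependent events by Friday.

An rMATS result arises when the program lays out two alternative paths from the annotation, assigns reads to each, and tests whether their balance shifts. So I should think about what those added isoforms could collect. Absent isoforms cause trouble when they share exons or junctions with expressed transcripts. They probably pick up their neighbours' changing reads, and a path that is not there can end up in a significant event.

Here the additions lie entirely in loci with no reads and no overlapping genes. They have nothing to pick up, so any events they define will have no counts to test. Everything else in the file was observed in these samples. I see no reason to make a second GTF or audit the junctions behind every call.

I will use the shared file and run soft against stiff once, with the correct read length and library type. After checking that replicates agree, I will apply our usual coverage filter, a false discovery rate below 0.05 and a minimum inclusion change of 0.1. Friday's table will include the GTF version and plots of the strongest events.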